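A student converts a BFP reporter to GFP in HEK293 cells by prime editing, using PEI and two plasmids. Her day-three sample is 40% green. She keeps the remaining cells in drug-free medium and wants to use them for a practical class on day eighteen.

1. How does such a reading arise?

Cells taking up the most plasmid are edited most often. They probably also suffer the most toxicity, so expect their share to shrink before class.

2. Would shrinkage show that GFP slows growth?

No. Since toxicity remains unproven, she should sort both colors, rest them, and track an equal mixture for twelve days. Stability points toward delivery.

3. How could she retain more?

She could transfect more gently or select for an integrated editor, replacing CMV with CAG. If conversion then disappoints, she should test editor expression before replacing the guide.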